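A hasty reader assumes that killing CX3CR1-marked cells in a mouse, once blood monocytes have turned over, removes only microglia. It also removes macrophages in the sensory ganglia, which promote pain too, so immediate testing may give microglia too much credit.

Similarly, the protein MPP8 is used to locate the gene-silencing complex HUSH on chromosomes. Yet it also binds without HUSH, and its signal can climb while the complex disappears. In both cases, a marker has an overlooked second owner.

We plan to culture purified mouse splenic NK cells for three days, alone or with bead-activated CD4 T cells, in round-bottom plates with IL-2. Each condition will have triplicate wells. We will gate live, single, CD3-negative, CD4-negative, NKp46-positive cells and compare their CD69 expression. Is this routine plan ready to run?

The plan trusts markers to keep their meaning in new company.

| Marker | Assumed owner | Other carrier |
|---|---|---|
| CX3CR1 | Microglia | Ganglion macrophages |
| MPP8 | HUSH | Other complexes |
| CD3, CD4 | T cells | Possibly co-cultured NK cells |

The last row differs because its markers are used to exclude. Any NK cells carrying them would vanish from the mixed wells, probably taking much of the CD69 response along.

Human NK cells do acquire CD3 from activated T cells, with roughly 6–40% staining positive, and can become CD4-dim. In mice, treat this as a suspicion and amend the plan to test it:

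- Check NK purity, then label before mixing, starting with 5 µM CFSE for 10–15 minutes at room temperature. Quench and wash.
- Use that batch in both conditions, and add unlabelled T-only wells.
- Identify NK cells as live, single, CFSE-positive events, whatever their CD3 or CD4.
- Compare the fraction that the original gate would reject in mixed and NK-only wells.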